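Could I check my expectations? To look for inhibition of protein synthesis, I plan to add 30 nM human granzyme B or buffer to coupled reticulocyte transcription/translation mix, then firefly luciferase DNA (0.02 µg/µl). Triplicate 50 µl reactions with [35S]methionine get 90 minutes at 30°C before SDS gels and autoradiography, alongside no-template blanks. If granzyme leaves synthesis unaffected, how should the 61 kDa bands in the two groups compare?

The coupled mix transcribes your DNA and translates the message in the same tube. Labelled methionine goes only into newly made protein, so the 61 kDa band measures the full-length luciferase that was made and is still intact at 90 minutes. Since you are adding a protease, I do wonder whether it could thin that band by cutting the product, even with synthesis running normally.

For that to happen, luciferase would have to be a fairly good substrate. Granzyme B is selective, cutting after aspartate within a preferred sequence, such as Ile-Glu-Pro-Asp, that also has to be exposed and flexible. Luciferase folds quickly in reticulocyte lysate, leaving most of its aspartates in the wrong sequence or structural setting. Roughly, 30 nM enzyme acting for the full 90 minutes would need a catalytic efficiency of about 4,000 per molar per second to remove half the product. That is within reach for its real targets, but well above what I'd expect for incidental cutting of a folded protein. The average luciferase molecule is also present for only part of the incubation, amid tens of milligrams per millilitre of lysate protein. And your gel would generally reveal substantial cleavage, since cuts at one or two sites leave discrete labelled fragments below the main band. I don't expect digestion to change this comparison.

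So, if synthesis is unaffected, the granzyme and buffer reactions should give 61 kDa bands of about the same intensity. With equal volumes loaded and an exposure in the linear range, the ratio of treated to control signal should be close to one, within the scatter of your triplicates. Any minor lower bands from internal initiation or early termination should look alike in both groups, and the no-template blanks should have no luciferase band.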